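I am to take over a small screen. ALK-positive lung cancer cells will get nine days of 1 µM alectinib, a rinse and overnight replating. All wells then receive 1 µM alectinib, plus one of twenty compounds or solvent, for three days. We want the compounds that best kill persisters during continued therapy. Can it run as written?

I pause at the rinse, because a sample can carry its last treatment into the next experiment and leave a supposedly untreated control treated. It is likely enough here. ALK stays suppressed a day after alectinib comes off, possibly because the cells hold on to it. That would undermine a claim that any hit works alone.

But it can only mislead me if some well is supposed to have active ALK, and none is. Every well, including the reference, gets alectinib again on purpose, after the same pretreatment. I'll run the screen as written, rank compounds against alectinib plus solvent, and describe the hits as active in combination with alectinib.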